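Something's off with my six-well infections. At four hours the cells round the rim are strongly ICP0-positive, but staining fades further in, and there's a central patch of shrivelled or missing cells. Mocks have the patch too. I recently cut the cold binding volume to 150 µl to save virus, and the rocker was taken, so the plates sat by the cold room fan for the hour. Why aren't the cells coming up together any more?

The centres of your wells almost certainly dried out. The meniscus pulls 150 µl to the rim, and the fan and lack of rocking left the middle exposed. That killed central cells, including in the mocks, while the rim got most of the virus.

Go back to your old volume, or about 500 µl per well. The same PFU in more medium costs no extra virus. Keep plates level in a closed box with damp towels, away from the fan, and tilt them every ten minutes. If you can't tend them, use 1 ml, accepting slightly less efficient binding.

To confirm, compare mock wells at 150 and 500 µl. If both develop patches, check for drying during washes and aspirate one well at a time. Repeat the affected infections, as their MOI was uneven.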